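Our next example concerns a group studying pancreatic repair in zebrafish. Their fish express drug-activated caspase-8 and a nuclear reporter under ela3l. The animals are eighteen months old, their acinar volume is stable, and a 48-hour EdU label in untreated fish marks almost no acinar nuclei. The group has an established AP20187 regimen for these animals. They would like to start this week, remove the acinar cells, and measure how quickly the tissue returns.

A promoter-driven ablation can kill only those cells that express the transgene while the drug is present. That becomes a scheduling problem when an organ is developing rapidly. In a five-day-old larva, the pancreas can be bright with reporter while immature cells have probably yet to switch it on. A small remnant escapes and regrows early, so you postpone treatment until developmental proliferation has fallen.

Now look at these fish. They are adults with a stable acinar volume and almost no EdU incorporation. Their developmental expansion ended long ago. Waiting would gain nothing, and there is no reason to compare starting ages. The group should begin this week and run an ordinary ablation and recovery experiment.

First, assign siblings to drug or vehicle, and collect baseline samples. Second, give the established adult regimen and record when exposure ends. Third, collect fish at that point, over the next several days, and at longer intervals through recovery. Give EdU for 48 hours before each collection so that you can see when division begins.

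Fourth, verify the loss, as you would with any ablation. Allow dying cells time to clear, and count intact reporter-positive nuclei, since clumps of fluorescent protein can pass for living cells. Support the counts with qPCR for ela3l and trypsin.

Fifth, measure acinar volume at each collection and divide it by the volume in controls collected on the same day. Plot that fraction against time, treating each fish as one replicate. The lowest point tells you the depth of the injury, and the subsequent rise tells you the pace of recovery.

That curve answers the question they asked. If they later want to identify the cells that produced the new tissue, they can add permanent lineage tracing. For the present experiment, their proposed start date is sound.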